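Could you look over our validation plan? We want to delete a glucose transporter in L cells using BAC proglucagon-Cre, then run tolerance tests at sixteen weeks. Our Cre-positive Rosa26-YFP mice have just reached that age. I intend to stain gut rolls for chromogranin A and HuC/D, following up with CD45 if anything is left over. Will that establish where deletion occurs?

Endocrine, neuronal and immune markers are the usual first choice, but they would leave an important population unnamed. After birth, this line also labels mesenchymal cells inside villi that contain no proglucagon. Your transporter allele could be deleted there too.

1. Change the panel to GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers because some of these cells show one and some the other.
2. Give the lamina propria its own tally, and include proximal duodenum. Inspect many cores for spindle cells and lacteal-like strands, since they occur in patches.
3. For each animal and region, divide YFP/GLP-1 double-positive cells by all GLP-1 cells for coverage. Divide them by all YFP cells, including stromal ones, for specificity.
4. If cores are labelled, separate epithelium from stroma and test each fraction for transporter expression and, in the knockouts, recombination.

Should both fractions express the gene, confirm any glucose phenotype with an epithelium-restricted driver. Stromal deletion can apparently cause a phenotype when the target is a tumour suppressor, but its effect for transporters is unknown.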